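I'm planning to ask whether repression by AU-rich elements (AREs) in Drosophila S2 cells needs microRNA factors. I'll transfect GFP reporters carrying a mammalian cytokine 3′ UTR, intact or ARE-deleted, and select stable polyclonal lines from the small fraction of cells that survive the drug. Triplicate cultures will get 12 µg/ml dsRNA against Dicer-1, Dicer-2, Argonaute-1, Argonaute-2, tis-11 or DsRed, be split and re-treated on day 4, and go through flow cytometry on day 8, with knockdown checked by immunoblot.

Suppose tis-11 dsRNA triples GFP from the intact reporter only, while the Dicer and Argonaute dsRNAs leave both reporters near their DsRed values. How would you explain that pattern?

Only a small fraction of cells survive selection, so could your lines be oddities that bypass a microRNA requirement? That is unlikely. Survival mainly reflects integration of the resistance gene, the drug does not select on ARE regulation, and a polyclonal pool averages many independent founders. The threefold, ARE-specific response also shows that these cells retain the repression you want to study.

The pattern is best explained by Tis11, the fly tristetraprolin homologue, binding the ARE directly and repressing the reporter, probably by promoting deadenylation and decay. With good depletion on the immunoblots, this repression shows no detectable need for either Dicer or either Argonaute in your S2 cells.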